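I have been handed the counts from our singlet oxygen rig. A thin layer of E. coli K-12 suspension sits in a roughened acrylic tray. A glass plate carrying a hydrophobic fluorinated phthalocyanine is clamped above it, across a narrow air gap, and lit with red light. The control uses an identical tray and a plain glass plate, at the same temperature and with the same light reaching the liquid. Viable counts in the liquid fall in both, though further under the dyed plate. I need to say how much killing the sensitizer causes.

I will subtract the plain-plate control on the log scale. For each run I calculate L = log10(initial count / final count), and the sensitizer's effect is L(dyed plate) − L(plain plate).

Is that background really shared? It would not be if the dye were painted on the tray. A fluorinated coating can nearly eliminate the loss of cells to a rough polymer, so an uncoated control can contain adhesion that the coated vessel lacks. Subtracting it would understate killing, and I would need to compare each surface with its own dark run.

Here, though, the coating is across an air gap and never touches the suspension. The cells meet the same bare acrylic in both arms, so they have the same opportunity to stick. Light and temperature also match, which means that the control covers any damage from those.

The ordinary subtraction therefore stands, with the usual assumption that background loss and killing act independently. I will average the replicate log reductions, take the difference and report its uncertainty, with the control loss alongside.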